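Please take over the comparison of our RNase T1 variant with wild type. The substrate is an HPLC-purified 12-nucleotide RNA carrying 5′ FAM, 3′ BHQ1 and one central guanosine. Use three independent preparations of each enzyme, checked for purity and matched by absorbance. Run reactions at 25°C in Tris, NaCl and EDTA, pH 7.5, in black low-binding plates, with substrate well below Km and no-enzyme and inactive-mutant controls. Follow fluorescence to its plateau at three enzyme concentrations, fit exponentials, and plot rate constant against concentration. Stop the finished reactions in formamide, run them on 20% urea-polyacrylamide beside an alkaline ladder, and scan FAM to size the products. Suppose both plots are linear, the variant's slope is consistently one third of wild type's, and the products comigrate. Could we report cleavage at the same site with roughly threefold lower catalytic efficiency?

A threefold difference could come from the enzyme or from its surroundings, so I'll start with what touches it. Plastic can adsorb dilute protein, but the plates are low-binding, and saturable losses would tend to bend or offset the concentration plots. EDTA removes metals, which RNase T1 does not need for catalysis, and suppresses metal-driven RNA cleavage. Salt and pH affect activity, but both enzymes share them. Absorbance matching could be biased if the mutation changes an aromatic residue, though a single substitution could not plausibly explain a factor of three. Independent, pure preparations also make an accidentally inactive batch unlikely.

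The labels might influence binding, and guanosine can quench FAM. However, the substrate is identical throughout, and product brightness changes the amplitude of an exponential without changing its rate constant. Bleaching would not scale with enzyme concentration. Well below Km, the slopes should therefore measure kcat/Km for this substrate, with the controls covering background breakdown and contaminating nucleases.

The gel needs more thought, because it shows only FAM-bearing fragments from finished reactions. Could the variant cut first on the far side of the guanosine, then trim that fragment to the usual length? In principle it could, but RNase T1 prefers guanosine by orders of magnitude, and only one is present. Such a drastic loss of specificity should usually produce shorter labelled fragments too. The enzyme also slowly converts its cyclic phosphate product to a 3′ phosphate, which can shift mobility, but that would tend to separate products cut at one site, and these comigrate. The alkaline ladder carries the same dye and comparable ends, and this gel should resolve single nucleotides.

I would go ahead as planned and report cleavage at the same site with roughly threefold lower catalytic efficiency, for this substrate under these conditions. The remaining risk of an artefact looks small, and I am reasonably confident in both parts of that statement.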